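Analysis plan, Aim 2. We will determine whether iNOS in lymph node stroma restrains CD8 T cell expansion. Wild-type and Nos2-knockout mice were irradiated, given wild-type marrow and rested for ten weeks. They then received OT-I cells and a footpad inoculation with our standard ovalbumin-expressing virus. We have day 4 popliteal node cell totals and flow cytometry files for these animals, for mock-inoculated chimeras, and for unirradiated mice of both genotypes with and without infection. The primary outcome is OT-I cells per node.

The conventional analysis compares OT-I numbers between infected hosts, but this confuses division with recruitment. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes even though intact knockouts trap normally. A gene that suppresses expansion could then appear to support it.

We will therefore assess swelling first. Within each chimera type and unirradiated genotype, we will divide infected by mock geometric mean cellularity, then repeat this for bystander lymphocytes. We will fit log(count) ~ group * infection and report the interactions with confidence intervals. A ratio near one, while controls swell, will indicate failed trapping. Evidence for this defect is limited, so our own controls will decide whether it applies.

OT-I counts will be read as expansion only if trapping is comparable. An increase in both knockout hosts and intact knockouts will support suppression by radioresistant cells, which include some leukocytes.

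Otherwise, we will report the stromal contribution as unresolved and consider conditional deletion without irradiation. We will not substitute OT-I frequencies, because priming conditions would still differ.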